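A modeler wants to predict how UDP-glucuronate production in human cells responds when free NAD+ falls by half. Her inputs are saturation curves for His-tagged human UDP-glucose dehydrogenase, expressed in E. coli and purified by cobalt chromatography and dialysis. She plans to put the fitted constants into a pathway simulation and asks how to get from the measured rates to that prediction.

Using these constants directly would exaggerate the pathway's sensitivity to NAD+. The reason follows from how the rates arise.

For substrate S, v = Vmax·S^h / (K^h + S^h), where h is the Hill coefficient. A competing inhibitor makes K = Km(1 + [I]/Ki) while sparing Vmax. Specific activity therefore looks normal although the enzyme seems further from saturation.

Here the inhibitor arrives with the protein. Most subunits carry UDP-4-keto-xylose from E. coli, which stabilizes the inactive hexamer and survives dialysis and gel filtration. Slow recovery from that state produces a lag, and apparent Km for NAD+ can rise roughly tenfold or more. Since adding enzyme also adds inhibitor, the remedy is to make [I] zero.

Wash the column-bound enzyme with glycerol-free 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, until the 260 nm peak passes. Elute and dialyze. Scan a concentrated aliquot, boil for one minute, cool, centrifuge and scan the supernatant. With 1 cm absorbances:

Occupancy = (supernatant A262 / 9,820) / [(original A280 − supernatant A280) / 50,600].

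Once occupancy approaches zero and the lag disappears, remeasure the curves and calculate v(S/2)/v(S).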